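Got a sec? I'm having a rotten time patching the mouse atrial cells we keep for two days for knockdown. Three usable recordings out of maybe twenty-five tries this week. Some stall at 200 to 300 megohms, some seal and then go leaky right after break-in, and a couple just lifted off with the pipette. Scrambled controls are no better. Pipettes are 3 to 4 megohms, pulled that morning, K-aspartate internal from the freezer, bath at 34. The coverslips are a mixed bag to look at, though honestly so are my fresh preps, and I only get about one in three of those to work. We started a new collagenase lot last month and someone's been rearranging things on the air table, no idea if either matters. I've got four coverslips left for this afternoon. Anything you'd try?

My best bet is fragile cells, since two days in culture can worsen an already marginal prep. The collagenase could be behind that, but rule out the rig before using another coverslip.

1. Check that the table floats and no cable or tubing is pulling on it. Watch a pipette tip for five minutes with perfusion running, since drift could explain both leaks and lifting.

2. Thaw and filter a fresh internal aliquot. Aim for pH 7.2 and about 10 mOsm below the bath.

3. Wash the first coverslip for ten minutes, then pick only smooth, striated, quiescent cells that stay put under flow.

4. Seal and break in at room temperature, then warm slowly. Use minimal suction, hold at around -70 mV as the seal forms, and move on if it stalls for two minutes.

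If seals form but still fail at break-in, try perforated patch on the remaining coverslips, with amphotericin B at about 200 µg/mL. Keep both knockdown and scrambled cells for whichever method works.

Next prep, compare the old collagenase lot if any remains, or cut digestion time by about 20 percent, and plate on fresh laminin. Check your notebook too: if success with fresh cells fell when the lot changed, that's your strongest lead.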